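A retinal researcher naturally assumes that anything staining for βIII-tubulin outside a cultured piece of retina is an axon. After loss of blood supply, however, more glial support cells crawl out, and some make that protein too. Stained area then exaggerates regrowth.

A microbiologist may similarly accept Staphylococcus aureus recovered from a mouse as the strain administered, because its sequence type matches. But the animal's own bacteria can share that type, making colonisation look better than it is.

In each case, a test recognises its target without excluding everything else present.

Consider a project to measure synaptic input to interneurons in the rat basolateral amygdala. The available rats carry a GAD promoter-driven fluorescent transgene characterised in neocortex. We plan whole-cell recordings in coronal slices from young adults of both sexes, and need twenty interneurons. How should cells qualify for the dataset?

Accepting every fluorescent cell would repeat the reliance on tubulin or sequence type. Any labelled principal neurons would slip in as the glia and resident bacteria do, and their inputs would be attributed to interneurons.

A mouse line gives grounds for suspicion. GAD65-EGFP is interneuron-selective in cortex, yet about one in three of its green basolateral amygdala cells seems to be a principal neuron. Whether the rat transgene behaves similarly has to be measured.

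Begin by staining amygdala sections from several rats for CaMKII as well as interneuron markers, since the latter alone leave principal cells looking like unclassified interneurons. If a fraction p of fluorescent cells is excitatory, record at least 20/(1 − p). Fill every cell, and admit it on the evidence of sparsely spiny dendrites and VGAT-positive boutons. Keep densely spiny, CaMKII-positive cells and unresolved cells in separate categories.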